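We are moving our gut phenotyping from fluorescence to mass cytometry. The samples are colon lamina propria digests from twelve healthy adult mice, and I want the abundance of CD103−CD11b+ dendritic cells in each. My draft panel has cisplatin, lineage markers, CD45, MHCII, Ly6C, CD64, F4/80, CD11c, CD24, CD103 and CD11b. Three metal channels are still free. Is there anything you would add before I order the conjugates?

Add CD14 and CD26. Whatever the instrument, roughly 30% of your colonic CD64−CD24+CD103−CD11b+ gate will be CD14+, mixing real dendritic cells (DCs) with atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. Your draft counts those macrophages as DCs, while removing everything CD14+ would lose real DCs.

Gate as planned, then plot CD14 against CD26, using CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the reverse. Count both CD14−CD26+ and CD14+CD26+ events as DCs in each mouse, and report CD14+CD26− events separately as macrophages.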